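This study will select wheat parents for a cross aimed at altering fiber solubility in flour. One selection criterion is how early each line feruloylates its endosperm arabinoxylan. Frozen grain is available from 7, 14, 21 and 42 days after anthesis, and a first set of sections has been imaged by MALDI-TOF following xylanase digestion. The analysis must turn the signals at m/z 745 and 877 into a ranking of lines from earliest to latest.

**Primary data.** Rankings will use new sections digested with GH11 xylanase together with acetylxylan esterase at every age. The existing images cannot establish onset. Immature arabinoxylan is rich in acetyl groups, and its fragments at 743 and 875 have M+2 isotopes that the instrument merges with the much weaker ferulate targets. A highly acetylated line could therefore be wrongly ranked as early.

**Enzyme qualification.** A CE6 esterase will be tested for ferulate retention on a feruloylated standard. Its dose will be increased until seven-day sections show no ladders spaced by 42 Da.

**Acceptance.** Signal at 745 and 877 will count as ferulate when it persists after 743 and 875 are lost. If removal is incomplete, the predicted M+2 contribution, roughly 10% of each residual parent, will be subtracted. Small remainders will not determine rank.

**Outcome.** Lines will be ordered by when their feruloylated-to-nonferuloylated ratio, a relative index, rises. Little is known about acetylation across cultivars or at intermediate ages, so adjacent sections given only xylanase will be inspected for each line and date.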